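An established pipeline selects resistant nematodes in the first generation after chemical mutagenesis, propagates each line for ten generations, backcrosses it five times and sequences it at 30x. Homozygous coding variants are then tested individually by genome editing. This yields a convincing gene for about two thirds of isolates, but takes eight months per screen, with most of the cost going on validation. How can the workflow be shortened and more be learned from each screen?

The biggest saving is to sequence early and let recurrence and linkage choose the candidates, so that editing only confirms them. I would also drop the homozygous coding filter. An F1 selection favors dominant alleles, and those that are lethal or sterile when homozygous, potentially including mutations in an essential target, can never pass it.

Keep mutagenized pools separate so that isolates are independent. Let each founder lay, save its lysate, retest the brood and freeze immediately. Then outcross at once to measure dominance. Ten generations of propagation add little and can conceal how the founder survived, because a weakly protected heterozygote, or one with two different hits in a gene, ends up looking like an ordinary homozygote. So can a founder that survived by being heterozygous for recessive mutations in two interacting genes (nonallelic noncomplementation). If one suffices when homozygous, its partner can be lost, especially if that gene is essential.

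Sequence the early, unbackcrossed families and the parent at 30x, calling heterozygous variants too, even well below 50% of reads. Rank genes by independent hits, allowing for gene length and discounting shared background. For isolates without a recurrent gene, replace the five backcrosses with one cross and sequence 50 to 100 pooled resistant F2s at about 50x, alongside an unselected pool. A recessive causal allele approaches 100%, whereas a fully dominant one reaches only about 67%, so use progeny-tested homozygous families for dominants where possible.

Validate one or two alleles per gene, in parallel. Existing nulls, RNAi or complementation are cheap tests for loss of function. Reserve precise editing for dominant missense candidates, and assay both heterozygotes and homozygotes across doses. If an allele protects only homozygotes, test the early family's other candidates by RNAi under selection, then compare double heterozygotes with each single. How often such partners occur is unknown, so limit the search to these isolates. In later screens, identify known genes by amplicon sequencing first, still checking dominance. Three to four months is a reasonable goal for a species that grows like C. elegans.

To learn more, map missense clusters onto protein structures, test cross-resistance, and track how often new genes appear to judge saturation. A parallel F2 selection adds recessive mechanisms.

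Start by reanalyzing the unsolved third for heterozygous, splice, regulatory and copy number variants, and checking whether recurrence alone would have found your solved genes. Both use data you already have.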